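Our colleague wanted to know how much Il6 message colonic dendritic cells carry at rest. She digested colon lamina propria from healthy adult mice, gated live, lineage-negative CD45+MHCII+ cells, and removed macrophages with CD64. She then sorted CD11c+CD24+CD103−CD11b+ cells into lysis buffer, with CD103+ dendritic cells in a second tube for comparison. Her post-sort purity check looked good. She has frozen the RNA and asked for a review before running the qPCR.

Her CD103−CD11b+ tube cannot give a dendritic cell (DC) value for Il6. The colon has atypical macrophages that carry MHCII, CD11c, CD11b and CD24 while lacking CD64, F4/80, CD88 and CX3CR1. They sort along with the DCs, and a purity check using the same markers will pass them. Because they are rich in Il6, even a minority could supply much of her signal.

Roughly 30% of her gate is likely to be CD14+, but that portion holds real Th17-inducing DCs as well as the macrophages. Discarding it would bias the sample in a new way. She needs to sort again with CD14 and CD26 together.

1. Add both antibodies, each in its own channel. CD88 is also worth adding, since it marks conventional macrophages and transitioning monocytes more brightly than CD64.
2. Take the same length and region of colon from every mouse, because the mixture varies along the organ.
3. Within live, lineage-negative CD45+MHCII+ cells, remove anything positive for Ly6C, CD64 or CD88.
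4. Select CD11c+CD24+ cells, followed by CD103−CD11b+ cells.
5. Display CD14 against CD26. Place the boundaries using staining controls, with CD103+ DCs showing the CD14−CD26+ position and conventional macrophages showing the CD14+CD26− position.
6. Sort CD14−CD26+ conventional DCs, CD14+CD26+ colon-specific DCs and CD14+CD26− atypical macrophages into three tubes.

She should measure Il6 in each tube and attribute only the two CD26+ results to DCs. The frozen RNA cannot be fixed by subtraction. Any data from it should be labeled "CD64−CD103−CD11b+ mononuclear phagocytes."

These identities rest on one laboratory's work in resting adult mice and still await precursor tracing. She can check spare sorted cells herself: the macrophages should be vacuolated and take up zymosan readily, while the DCs should look dendritic and take up little.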